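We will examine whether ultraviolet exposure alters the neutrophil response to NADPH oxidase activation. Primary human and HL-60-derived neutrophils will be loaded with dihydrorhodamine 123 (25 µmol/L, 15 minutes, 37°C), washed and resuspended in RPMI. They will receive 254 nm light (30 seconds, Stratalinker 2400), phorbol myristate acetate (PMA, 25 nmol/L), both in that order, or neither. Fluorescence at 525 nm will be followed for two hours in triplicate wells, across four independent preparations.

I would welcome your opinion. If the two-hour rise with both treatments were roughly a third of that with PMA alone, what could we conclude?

The obvious reading is that prior ultraviolet exposure substantially weakens the oxidative response to PMA. The design supports that comparison, since all cells are loaded alike, and the untreated and UV-only wells supply the appropriate background for each stimulated condition.

Because the dye is already in the cells during irradiation, I did wonder whether the light could leave too little of it to report the burst. Even if signal were directly proportional to the remaining probe, about two-thirds would have to be lost in 30 seconds. A Stratalinker delivers roughly 4 mW/cm², or about 0.1 J/cm² here. For a typical aromatic molecule, that means only a handful of absorbed photons, and fewer beneath RPMI, which itself absorbs at 254 nm. Losing most of the probe would require very efficient photochemistry, with something like one absorption in five or better consuming a molecule. The same dose is severe for a cell, where damage to a tiny fraction of its molecules can alter signalling and start apoptosis.

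The main expected product of probe photo-oxidation is also fluorescent rhodamine 123, which is quite photostable. Extensive conversion would make the irradiated wells conspicuously bright at the first reading, so it would hardly pass unnoticed in your time courses. A modest initial offset is more plausible, and measuring the rise removes it. Probe loss is therefore an unlikely explanation for a threefold difference.

Provided the difference is consistent across the four preparations, with triplicates averaged and each cell type analysed separately, the straightforward reading holds. You could conclude that this UV dose markedly suppresses PMA-evoked oxidant production, reducing the two-hour dihydrorhodamine signal by about two-thirds. Whether that occurs through impaired signalling, damage to the oxidant-producing enzymes or the onset of cell death would be the next question.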